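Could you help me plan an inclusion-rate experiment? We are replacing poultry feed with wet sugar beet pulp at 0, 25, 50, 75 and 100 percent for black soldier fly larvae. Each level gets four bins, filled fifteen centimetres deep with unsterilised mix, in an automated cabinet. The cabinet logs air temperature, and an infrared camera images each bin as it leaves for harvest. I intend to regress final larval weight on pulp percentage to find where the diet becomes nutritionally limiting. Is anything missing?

You need a temperature record from inside every bin for the whole run. Changing the blend can change when and how strongly it heats, so a bend in your curve might reflect overheating. Bins sharing a cabinet can differ by upwards of 20 °C and still finish alike. Your air sensor would miss this, and the camera sees only the final surface.

1. Bury a logging probe in the centre of each bin at loading. Hourly readings are convenient, and daily readings are the minimum. This step matters most.

2. Each day, measure pH and edge temperature, and note where the larvae are, since they may leave a hot centre.

3. Weigh a sample from every bin daily. Growth in percent per day is 100 × ln(later weight / earlier weight) / days elapsed.

4. Plot temperature, pH and growth on a shared time axis. Compare the height, timing and duration of the peaks. Test the blend-by-time interaction with bins as the repeatedly measured units.

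5. See whether growth dips during or after hot spells, and count survivors. Total the hours above several thresholds, such as 37, 40 and 44 °C. Published lethal limits in that range refer to ambient temperature and cannot serve as core cutoffs.

6. If the curves stay close throughout, run your regression as planned. Otherwise, present it as the combined effect of the blend and the conditions it generated. Statistical adjustment will be unreliable if only one blend heats or if heating closely tracks pulp percentage.

7. To test heat itself, repeat each blend with and without cooling at fixed ration, moisture and larval density. Confirm that the cooled curves coincide. If the weight gaps shrink, heat is implicated. How much weight heating costs is not established, so I cannot offer a correction factor.

Recheck the curves whenever batch size, depth or aeration changes. If you eventually need only the yield from these particular bins, their heating belongs in the answer.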